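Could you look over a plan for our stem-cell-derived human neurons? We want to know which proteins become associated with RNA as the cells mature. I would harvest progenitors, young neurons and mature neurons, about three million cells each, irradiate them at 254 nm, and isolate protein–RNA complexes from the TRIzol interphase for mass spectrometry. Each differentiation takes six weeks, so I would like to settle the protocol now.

Reconsider the UV before you commit those cultures. In HEK293T cells, at around 50 million per sample, mild formaldehyde recovers far more protein than UV at 400 mJ/cm², with recovery still requiring RNase and no enrichment of histone H3 or actin. Nobody can promise you that for a few million neurons, so spend one batch finding out.

Divide it into three portions at your planned input. Give one 0.1% formaldehyde for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes. Irradiate the second and leave the third uncrosslinked. Process each with and without RNase release. Beside starting lysate, blot equal shares of the final organic phases for H3, actin and a known binder without an RNA recognition motif.

Formaldehyde might also capture the protein partners of binders, so reserve cultures to confirm key hits with UV. If formaldehyde gives the strongest binder signal, needs RNase and leaves H3 and actin behind, run the time course with it. Otherwise, take UV if it is clean and sufficient, or adjust fixation and extraction first.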